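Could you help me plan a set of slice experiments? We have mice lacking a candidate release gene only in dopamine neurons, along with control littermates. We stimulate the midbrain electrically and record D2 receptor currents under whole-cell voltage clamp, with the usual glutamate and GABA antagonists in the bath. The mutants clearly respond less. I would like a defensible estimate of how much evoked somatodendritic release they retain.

These currents arise when the electrode excites nearby processes and the released transmitter reaches D2 receptors. Some of those processes are norepinephrine axons, which your deletion leaves working. Their modest share of a normal response can become roughly half of a mutant response, biasing a direct comparison upward.

Plan to remove that input from controls and mutants alike. Use a fresh slice for each cell, stimulate every minute, and average three stable peaks at each stage. First obtain the baseline, B. Next, perfuse the α2 agonist UK14,304 at 1 µM for about eight minutes to obtain U. Finally, replace it with 1 µM idazoxan for a similar period. The current should climb back toward B.

Your main result is 100 × mean U(mutant) / mean U(control), with mice as the unit for averaging and bootstrapping. Show the baseline ratio too.

The contribution may vary with region and electrode, so inspect B − U, which should be similar across genotypes. Equal percentage drops would suggest rundown or an effect on dopamine neurons. Call the outcome UK14,304-resistant D2 transmission, because suppression may be incomplete and current may not track release linearly.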